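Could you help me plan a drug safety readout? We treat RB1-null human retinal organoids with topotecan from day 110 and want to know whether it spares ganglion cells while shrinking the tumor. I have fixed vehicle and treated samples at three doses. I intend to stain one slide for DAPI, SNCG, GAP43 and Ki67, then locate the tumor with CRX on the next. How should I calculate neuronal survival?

The natural first move is to compare SNCG+GAP43+ counts between treatments. But dividing cone precursors in these organoids can express both genes, inflating your vehicle baseline. Killing tumor could then look like killing neurons, and CRX on the next slide cannot tell you which cells you counted.

Move CRX onto the counting slide in place of GAP43. That change matters most. Check that it labels your tumor cells and spares ganglion cells in RB1-intact controls.

Work through z-stacks, matching SNCG cytoplasm to its nucleus. Record SNCG+CRX− candidate neurons and SNCG+CRX+ cone-like cells separately, with the Ki67-positive fraction of each. Flag apical candidates, and follow up cycling ones with the progenitor marker VSX2.

For your readout, divide candidates per treated organoid by candidates per vehicle organoid. Percentages alone will shift as the tumor shrinks.

This approach has not been formally validated, so calculate SNCG+CRX+ cells over all SNCG+ cells in every arm. If that overlap is high, test whether RBPMS gives less.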